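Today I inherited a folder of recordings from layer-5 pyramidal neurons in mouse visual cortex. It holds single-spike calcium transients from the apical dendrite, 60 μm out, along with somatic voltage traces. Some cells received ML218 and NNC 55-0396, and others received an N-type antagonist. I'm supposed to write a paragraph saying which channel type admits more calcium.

I can't rank them without knowing whether the dendritic spike held steady. The T-type drugs can shorten its height, inflating their channel's apparent share. N-type block can prolong it by withdrawing BK potassium current, pushing calcium upward. Labs differ on this, so I'll check with voltage imaging at 60 μm, comparing height and width under each treatment. I'll also repeat N-type block after silencing BK with 1 μM iberiotoxin, using 1 − both/iberiotoxin for the broadened spike. If the peak falls, my paragraph will call that channel's share unresolved.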